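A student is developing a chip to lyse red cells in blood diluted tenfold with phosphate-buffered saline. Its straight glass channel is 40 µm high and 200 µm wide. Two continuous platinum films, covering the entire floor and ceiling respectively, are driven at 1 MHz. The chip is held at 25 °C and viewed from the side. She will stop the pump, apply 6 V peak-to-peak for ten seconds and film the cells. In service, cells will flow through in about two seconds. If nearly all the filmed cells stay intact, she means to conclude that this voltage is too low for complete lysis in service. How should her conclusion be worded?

Her inference needs the stationary test to be at least as harsh as service, so I should look for anything that protects a cell when the pump stops. Six volts peak-to-peak across 40 µm gives a peak field of about 75 kV/m. That induces roughly 0.3 V across a red cell membrane, with modest attenuation at 1 MHz, so survival would be physically unsurprising.

Could stationary cells escape to a weak field? With patterned electrodes, dielectrophoresis might push them into sheltered regions. Here the films cover the whole floor and ceiling, making the field essentially uniform, with no such refuge. Cells settle at around a micrometre per second, but settling leaves them between the same plates. Alignment or chaining may alter individual membrane voltages, yet is unlikely to spare nearly every cell from a field that would destroy them all in flow.

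The saline, frequency and drive are the same in both cases. Electrode polarisation should take only a small share of the voltage at this frequency, and any loading of the generator applies equally in service, so it doesn't undermine a claim about this setting on this chip. Joule heating may lift the liquid above the nominal 25 °C, but ten seconds without fresh liquid should warm it at least as much, which favours lysis in the test.

Flow adds shear, although a two-second passage through a centimetre or so of channel gives stresses around a pascal, far below those that rupture red cells. Slow cells near the walls get longer exposure, but complete lysis must include the fast central ones, which get much less than the filmed cells. Delayed swelling after exit would be a separate matter from lysis in the chip.

I'm confident her conclusion can stand as planned: "Nearly all cells remained intact during ten seconds at 6 V peak-to-peak and 1 MHz with flow stopped, so this voltage is too low for complete lysis during the roughly two-second passage through this chip."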